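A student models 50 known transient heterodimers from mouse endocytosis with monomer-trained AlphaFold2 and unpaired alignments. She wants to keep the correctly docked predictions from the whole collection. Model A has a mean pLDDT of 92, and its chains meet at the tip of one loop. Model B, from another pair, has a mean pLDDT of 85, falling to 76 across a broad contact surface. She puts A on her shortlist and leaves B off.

A's chains barely touch, as is common in misdocked models from this protocol.

1. What should she measure? She should calculate cross-interface energy with InterfaceAnalyzer (REF15), after coordinate-constrained FastRelax removes clashes. Roughly −16 Rosetta units or lower indicates probable success.

2. Should B's confidence exclude it? No, provided its energy passes. Mean pLDDT mainly reflects folding, and even interface pLDDT separates medium-accuracy poses from wrong ones less cleanly than energy.

3. Is that advantage guaranteed? No. Findings vary among labs, so she should compare scores and cutoffs on related experimental structures.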